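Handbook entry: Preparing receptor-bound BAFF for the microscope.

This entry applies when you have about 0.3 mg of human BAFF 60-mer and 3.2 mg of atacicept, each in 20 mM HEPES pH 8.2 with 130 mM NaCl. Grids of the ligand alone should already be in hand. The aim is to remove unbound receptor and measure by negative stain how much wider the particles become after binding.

1. Mix in about 100 µl, then chill and rewarm an aliquot. Clearing shows that the precipitate is not irreversibly crosslinked.
2. If it clears, ice the remainder for an hour, spin at 4°C and **save the pellet**. Nearly all the complex is there, so loading the supernatant would give you free atacicept.
3. Dissolve the pellet in buffer at room temperature, which releases whole, receptor-coated 60-mers.
4. Perform gel filtration at room temperature and leave the early fractions on the bench, since cold would precipitate them again.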